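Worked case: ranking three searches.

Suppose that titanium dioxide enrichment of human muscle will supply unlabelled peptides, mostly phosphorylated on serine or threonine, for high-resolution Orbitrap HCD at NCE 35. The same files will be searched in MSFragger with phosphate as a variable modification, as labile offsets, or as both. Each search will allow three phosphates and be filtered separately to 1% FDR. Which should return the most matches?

One might fear that the broadest search will win by accepting a larger share of false hits, but all three are held to the same estimated error rate. The real issue is that some candidates describe a state which seldom survives the measurement. Extra possibilities help only if they explain extra observations. Otherwise they probably just raise the score needed to stand clear of chance, although this mechanism remains unconfirmed.

Here the rare state is a fragment with its phosphate still attached. The variable-only search depends on it and should come last. Choosing the combined search for its apparent completeness would also sacrifice identifications.

Expect offsets alone to win, by roughly 15% over the combination and about a third over variable-only searching. These sizes rest on limited data, and at NCE 25 the top two would be about level. To run the winning search, enable labile mode with no variable phosphate, and enter 0, 79.96633, 159.93266 and 239.89899 on S, T and Y. The last two identify doubly and triply phosphorylated sequences. Turn on delta mass localization and neutral loss removal, set the fragment remainder to −18.01056, and localize afterwards with PTMProphet in lability mode.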